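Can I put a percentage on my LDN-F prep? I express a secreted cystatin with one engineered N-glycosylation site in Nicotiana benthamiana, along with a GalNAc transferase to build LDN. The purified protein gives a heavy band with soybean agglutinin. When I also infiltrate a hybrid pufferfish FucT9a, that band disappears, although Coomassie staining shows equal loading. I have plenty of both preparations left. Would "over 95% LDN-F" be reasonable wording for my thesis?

Best answer: Leave out the percentage until you have glycan mass spectra. Your lectin goes blank both when fucose masks LDN and when GalNAc is missing. In this plant, hybrid FucT9a tends to give limited LDN-F plus substantial fucosylated terminal GlcNAc, so your blot only suggests that little accessible LDN remains.

Run an anti-LDN-F blot on both preparations. Faint staining points to side products, though even a clear band gives no proportion.

Then release the glycans with PNGase A, label with anthranilic acid, and record negative-mode spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Antennae in the prep without FucT9a should digest completely. Both fucosylated products survive, 203 Da apart. On a core with xylose and fucose, single LDN-F is at m/z 1860 and fucosylated GlcNAc is at 1657. Divide each intensity by total glycan intensity after digestion, and report them separately as semiquantitative shares.

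For mostly LDN-F, try Schistosoma mansoni FucTD or FucTE. That advice rests on one carrier in one host, so check your cystatin the same way.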